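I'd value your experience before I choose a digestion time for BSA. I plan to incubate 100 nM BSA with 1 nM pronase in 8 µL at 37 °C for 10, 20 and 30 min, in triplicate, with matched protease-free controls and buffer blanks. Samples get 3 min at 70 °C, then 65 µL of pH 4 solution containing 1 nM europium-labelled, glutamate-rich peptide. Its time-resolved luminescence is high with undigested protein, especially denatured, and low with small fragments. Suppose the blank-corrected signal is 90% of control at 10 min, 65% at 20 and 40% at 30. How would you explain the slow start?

The likeliest explanation is that the first cuts barely change what your probe sees. It reports loss of large protein, and a BSA molecule nicked once or twice is still large, with disulfides holding many of the pieces together. After heating, that material should bind the probe much as intact BSA does. The signal falls when repeated cutting produces small fragments. Folded BSA is also fairly resistant, so early nicks probably loosen it and speed up later cleavage.

Could pronase itself bind the probe and prop up the signal? It is present at one molecule per hundred of BSA, and its enzymes are generally smaller, so it makes up roughly 1% or less of the protein mass. It would have to give far more signal per unit mass than heated BSA to matter, and its contribution would be similar at every time point. That won't explain the lag.

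I'd choose 30 minutes for the clearest separation from control, or 20 if you want room to see both faster and slower digestion.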